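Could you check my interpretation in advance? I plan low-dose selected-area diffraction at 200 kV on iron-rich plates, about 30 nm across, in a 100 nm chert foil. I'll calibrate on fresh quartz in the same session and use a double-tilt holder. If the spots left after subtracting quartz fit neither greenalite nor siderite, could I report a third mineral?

A wrong camera length is the usual suspect, but your calibration covers that. My concern is that the target shares its beam path with another crystal. Electrons diffracted by one lattice can be diffracted again by the other, producing spots that belong to neither. Your plates sit in line with about 70 nm of quartz, so subtraction leaves these combination spots behind, and ordinary greenalite could pass for something else.

Fortunately, at 200–300 kV quartz turns amorphous faster than enclosed greenalite or siderite, for reasons unknown. Try this on a spare grain first. Record a pattern, then illuminate the whole selected area at ordinary imaging intensity, avoiding a fully focused probe. Stop when the quartz spots become a halo near 4 Å, and record again at the same tilt. Double-diffraction spots vanish with the quartz, so index the survivors. For greenalite, look edge-on and require both the 7.2 Å basal spacing and the roughly 23 Å superlattice.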